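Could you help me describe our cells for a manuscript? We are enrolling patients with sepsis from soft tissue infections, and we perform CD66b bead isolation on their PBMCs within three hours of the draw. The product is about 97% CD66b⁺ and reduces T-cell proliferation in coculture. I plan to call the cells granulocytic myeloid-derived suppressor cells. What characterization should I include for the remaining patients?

A figure like 97% comes from counting every cell above the CD66b threshold. In sepsis, that may combine bright granulocytic cells with dim CD14⁺CD15⁻ monocytic cells, which the beads also catch. The latter resemble monocytic MDSCs when HLA-DR is low, so either population could explain your suppression. Their usual proportions remain uncertain.

Make CD14 part of every run, alongside viability, CD66b, CD15, CD11b, CD33 and HLA-DR, on both input and product. Examine CD66b versus CD14 among live singlets, leaving monocytes in your scatter gate. Use fluorescence-minus-one controls for positivity and the visible clusters for dim versus bright. Don't rely on CD15 alone, as it may separate them badly. Give both proportions for each patient.

Then repeat the coculture with sorted CD66b-high CD14⁻ cells, or with a CD14-depleted product whose composition you have confirmed. If those suppress, your proposed name is justified. For the completed experiments, write that CD66b⁺ cells enriched from PBMCs were suppressive and may have included both granulocytic and monocytic cells.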